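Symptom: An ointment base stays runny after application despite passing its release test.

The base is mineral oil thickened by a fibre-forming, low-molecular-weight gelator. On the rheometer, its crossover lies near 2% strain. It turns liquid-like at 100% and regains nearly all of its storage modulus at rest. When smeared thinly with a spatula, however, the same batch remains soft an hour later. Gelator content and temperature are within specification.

Likely cause: The release test is too gentle. Even at fifty times the crossover, with G″ above G′, enough network probably survives to reconnect. Smearing goes far beyond 100% strain and may break fibres that cannot readily rebuild.

Check: Prepare two fresh loadings and measure each one's resting modulus, G′₀, at 1 Hz and a linear strain, typically 0.01–0.1%. Shear one at 100% and the other at 700% for 10 minutes, then monitor at the small strain for 50 minutes. Complete three or four cycles, extending the rests for both if G′ keeps rising. Score every cycle as 100 × recovered G′ / G′₀. Good recovery at 100% alongside poor recovery at 700% points to this cause.

Rule out: Slip, a fractured edge or expelled material can also lower the reading. Examine the sample and repeat on roughened plates.

Remedy: Add the severe condition to the release test and give it priority when selecting bases. Record both results with strains and durations. Since 700% is not an established threshold, locate your own base's decline by rising in 100% increments, with 3 minutes of shear and 30 minutes of rest each.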